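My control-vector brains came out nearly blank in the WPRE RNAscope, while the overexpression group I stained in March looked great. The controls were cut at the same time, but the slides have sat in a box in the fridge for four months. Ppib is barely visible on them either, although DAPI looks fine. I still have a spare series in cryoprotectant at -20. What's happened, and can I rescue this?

The RNA has most likely degraded during those four months in the fridge, and your spare series has a good chance of working. Losing Ppib points to the tissue or assay, so the blank WPRE tells you nothing about the vector yet. DAPI looks fine because DNA survives moisture and storage much better than RNA. I wouldn't spend more reagent trying to rescue those slides.

The other possibility is a failed run, from reagents that have aged since March or a change in retrieval or protease treatment. To separate these, stain one fridge slide and a couple of spare sections for Ppib, with a dapB negative control and, ideally, freshly cut tissue or an ACD control slide with its matching probe. If only the fridge slide fails, it was storage. If everything fails, replace the detection reagents and check that the oven holds 40°C. If only the known good sample works, try adjusting pretreatment before giving up on the spares.

Wash the spare sections thoroughly in RNase-free PBS, about three ten-minute washes, and mount them on Superfrost Plus slides. Air dry, bake for 30 minutes at 60°C, post-fix for 15 minutes in cold 4% PFA, then dehydrate and use your March pretreatment. Once the pilot works, stain the rest promptly. Any slides that must wait should go at -80°C, sealed with desiccant.

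Include overexpression sections in that run if you have any, since intensities won't be comparable with March. If your control is an empty vector, WPRE may stay weak and punctate even after Ppib recovers, probably because RNA without an open reading frame stays nuclear or decays faster, so judge delivery by how far the labelled cells extend. If that leaves doubt, or if the spare RNA is also poor, check delivery by qPCR for vector DNA from the injected region.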